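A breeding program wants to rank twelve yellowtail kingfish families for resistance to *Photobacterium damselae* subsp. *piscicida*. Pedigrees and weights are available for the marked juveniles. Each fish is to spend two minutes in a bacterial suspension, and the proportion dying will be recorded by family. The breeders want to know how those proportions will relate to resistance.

Death requires bacteria to enter and then overcome the host. In a simple model, entry events average kC, where C is concentration and k reflects skin permeability and exposure time. If entry proves fatal with probability s, mortality is

M = s × (1 − exp(−kC)).

In intact kingfish, k appears to be nearly zero, except where chance injuries raise it. Mortality therefore remains low and irregular even at 10⁷ CFU/mL, revealing little about family differences in s.

It follows that k must be raised uniformly before C is tuned. With ethical approval, give each anesthetized fish one 1–2 mm tail cut, then immerse it promptly. M now responds to C. Direct evidence is scant, so pilot cut and intact fish at tenfold intervals across 10⁴–10⁷ CFU/mL, choosing the concentration giving 60–80% mortality.

The same barrier would explain why uninjured tankmates rarely become infected. Families can thus be spread equally across common tanks, separating family from tank effects. Cut, sterile-bath controls in common and separate water check for spread through wounds. The resulting ranking describes resistance after entry and excludes the skin's contribution.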